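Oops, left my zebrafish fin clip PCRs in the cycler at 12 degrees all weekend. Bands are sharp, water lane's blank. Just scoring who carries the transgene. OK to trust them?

Yes, trust them. PCR products are stable over a weekend at 12°C, and sharp bands with a blank water lane are what you want to see. Score fish with a band of the expected size as carriers.

As in any run, a blank lane could also mean a failed fin prep, so if you didn't include an internal control, check the negatives with primers for an endogenous gene before discarding fish you care about.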